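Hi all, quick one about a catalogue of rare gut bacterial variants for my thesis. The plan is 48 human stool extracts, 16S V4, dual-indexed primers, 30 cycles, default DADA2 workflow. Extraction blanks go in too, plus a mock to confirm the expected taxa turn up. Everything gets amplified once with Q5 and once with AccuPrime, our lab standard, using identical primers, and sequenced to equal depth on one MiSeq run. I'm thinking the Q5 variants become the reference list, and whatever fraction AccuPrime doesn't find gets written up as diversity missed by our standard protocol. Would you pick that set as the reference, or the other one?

Q5's claim to be the reference rests on its low substitution rate, which describes how faithfully it copies a single template. Stool 16S is a mixture of closely related templates, and by 30 cycles incomplete products can prime on one another and form chimeras. Proofreading does not prevent that, and a high-fidelity enzyme can produce more of them under some conditions. I therefore cannot assume that the more accurate polymerase gives the truer list of rare variants.

DADA2 handles scattered substitutions well, but a chimera is a real molecule that can be amplified and read cleanly. The default filter looks for exact joins between more abundant parents, so some chimeras survive, particularly those with further errors or several parents. They would sit among the rare variants, and every one unique to Q5 would be counted as diversity that AccuPrime missed. Swapping the reference would simply credit AccuPrime's artefacts instead.

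Sampling causes a second problem. A template present at a few copies can appear in one reaction and vanish from another, even with the same enzyme. With one amplification each, the missed fraction would be above zero if the polymerases were identical.

Shared primers, equal depth and a single run remove the obvious technical imbalances, while dual indexing and blanks help with misassignment and contamination. None of them establishes that a variant is real. Neither does finding the expected mock taxa, since those could all appear alongside many false sequences.

I would use neither set as the reference, and would build the catalogue from variants that recur in independent reactions. Amplify each extract twice per enzyme, separately indexed, so that disagreement between enzymes can be compared with disagreement within each. Because chimeras can recur too, also score the mock for unexpected sequences against its exact known alleles. If Q5 yields spurious variants at abundances like those of its stool-only extras, report those extras as unresolved. If the mock is clean there and the reproducible excess exceeds replicate dropout, report them as probably missed by AccuPrime.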